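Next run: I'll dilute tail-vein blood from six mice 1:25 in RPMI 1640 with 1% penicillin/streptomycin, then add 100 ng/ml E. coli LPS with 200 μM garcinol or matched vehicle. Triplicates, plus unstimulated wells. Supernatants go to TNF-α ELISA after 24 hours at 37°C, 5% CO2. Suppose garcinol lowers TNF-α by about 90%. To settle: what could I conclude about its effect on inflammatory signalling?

TNF-α output depends on both signalling and the number of living monocytes, so the dose needs comparing with what the cells can tolerate. Garcinol is lipophilic and commonly cytotoxic to cultured cells at roughly 10 to 30 μM. The planned 200 μM is about ten times that.

Protein binding could protect cells in whole blood, but a 1:25 dilution without added serum leaves only about 2% plasma, or roughly 10 μM albumin. Even several binding sites per albumin would leave most of the garcinol unaccounted for. Red cells will absorb some, but their membrane lipid totals only roughly 100 to 300 μM here. That approaches one drug molecule per lipid, a load more likely to damage membranes than to be stored harmlessly. Precipitation might limit exposure, but would leave the medium saturated.

Timing offers little protection. Much of the TNF-α is made in the first two to six hours, while membrane and mitochondrial injury can begin within minutes to hours. Early loss of functioning monocytes could therefore explain the entire 90% fall. Neither vehicle nor unstimulated wells would reveal this, since dead and resting cells both release little TNF-α.

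The result would show only that less TNF-α accumulated, with cytotoxicity the likeliest cause, and would not establish inhibition of inflammatory signalling. The run should instead span roughly 0.3 to 30 μM, with absolute viable monocyte counts and a haemolysis check at about four and 24 hours. Suppression at concentrations that preserve those cells, supported by reduced early IκBα degradation or p38 phosphorylation, would justify a signalling claim.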